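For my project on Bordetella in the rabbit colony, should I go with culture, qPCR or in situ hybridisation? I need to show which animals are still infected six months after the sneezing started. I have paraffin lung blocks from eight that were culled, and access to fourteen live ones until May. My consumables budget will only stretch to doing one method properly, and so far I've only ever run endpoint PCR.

Go with qPCR. It works on both live animals and paraffin blocks, and is a short step from endpoint PCR.

1. Choose a published Bordetella bronchiseptica probe assay with an amplicon under about 120 bp, since fixation fragments DNA.
2. Take deep nasal swabs from all fourteen rabbits three times, two weeks apart, because shedding varies.
3. Extract two or three 10 µm curls per block, changing blades between blocks.
4. Include extraction blanks, a positive control and a rabbit gene to check sample quality.

Repeated positives support persistent infection, although DNA doesn't prove viability, and negative lung doesn't exclude nasal carriage. Culture is better if you must demonstrate live bacteria, but can't use the blocks. In situ hybridisation only wins if tissue location is your question.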